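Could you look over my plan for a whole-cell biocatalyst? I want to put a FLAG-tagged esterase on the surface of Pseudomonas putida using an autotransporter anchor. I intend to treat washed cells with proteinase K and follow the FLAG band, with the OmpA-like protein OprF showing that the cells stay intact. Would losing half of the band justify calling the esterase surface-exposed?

That would not be enough. In E. coli expressing nanobody-autotransporter fusions, this treatment can spare OmpA yet destroy nearly half of the soluble periplasmic protein SurA. A fusion can drop just as far and give no surface staining. Whether P. putida and OprF behave that way is unsettled, so start by measuring your own background.

Choose a soluble periplasmic protein you can detect, such as the host's SurA, and check that proteinase K digests it in a lysate. A resistant marker would reassure you falsely. Divide one induced culture into a mock portion and a protease portion, incubate them together, and add PMSF to both. Quantify the esterase fusion, OprF and the periplasmic marker in those same samples. For each, calculate loss as 1 − (digested signal ÷ mock signal). Then do anti-FLAG immunofluorescence without permeabilizing.

If the marker is fully retained, losing half of the fusion does indicate exposure. If the marker also falls by about half, the digest has not shown display. Call the esterase displayed when its loss clearly exceeds the marker's and the cells stain.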